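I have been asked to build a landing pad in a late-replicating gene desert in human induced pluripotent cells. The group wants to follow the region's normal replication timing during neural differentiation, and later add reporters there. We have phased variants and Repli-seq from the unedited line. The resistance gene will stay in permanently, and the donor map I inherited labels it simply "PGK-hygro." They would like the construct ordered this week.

A rushed profile could present an early shift caused by my marker as the region's normal behavior. In mouse ES cells, mouse PGK can pull a late domain earlier even with a short resistance transcript, whereas human PGK generally leaves timing alone. That label does not tell me which I have.

So I will sequence the promoter first and install human PGK if it is the mouse version. I also need a short transcript, a polyA signal and no long gene downstream, since human PGK loses its advantage when it transcribes a long unit.

I am borrowing this default from mouse cells, and I cannot assume it holds in ours. I will target one homolog and run replicated Repli-seq before and after differentiation. For each 50-kb bin, I will take the targeted-minus-untargeted difference in log2(early/late), then subtract the same difference in stage-matched unedited cells. Both the bins and the domain average should stay within replicate variation. Allele-resolved nascent RNA will show any readthrough. If timing moves, I will redesign the pad or make its marker removable.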